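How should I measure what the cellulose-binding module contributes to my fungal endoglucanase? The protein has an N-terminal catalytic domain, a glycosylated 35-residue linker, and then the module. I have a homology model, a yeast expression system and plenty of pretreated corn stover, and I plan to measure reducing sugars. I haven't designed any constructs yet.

Best answer: You have a choice of endpoints, and some leave a stump. Stumps can hinder an otherwise capable core, so activity needn't fall steadily as you remove more. A regulatory RNA can fail when trimmed a little and recover when trimmed further, possibly because a fragment that misfolded with the core is finally gone.

Cutting just before your module would leave the linker as that stump, and any drag from it would be counted as help from the module. A xylanase with its glycosylated linker left on can do worse on biomass than one without. Not every lab finds this, and your endoglucanase needs its own test.

So make two truncations in the same yeast, one keeping the linker and one dropping it. For the shorter, find the catalytic domain's last structured element in your model and stop a few residues later, because cutting close may destabilise it. Working well below their melting temperatures, titrate both and the parent on stover across at least a hundredfold molar range. At equal sugar yield, the bare-to-parent dose ratio gives the benefit of module and linker together, while the ratio between truncations gives the linker's effect.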